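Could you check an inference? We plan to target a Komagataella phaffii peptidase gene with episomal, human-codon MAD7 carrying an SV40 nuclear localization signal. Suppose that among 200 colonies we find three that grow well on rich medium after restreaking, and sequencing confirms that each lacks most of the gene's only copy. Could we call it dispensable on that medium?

Your editor uses accessories proven with another enzyme. Such transfers can depress activity, which misleads anyone who reads scarce mutants as evidence about the target. Indeed, SV40 serves Cas9 well in this yeast but usually leaves MAD7 nearly ineffective. The host's Set7 signal does much better, by a margin that depends on the coding sequence.

That could explain finding only three, but your inference doesn't use their frequency. It rests on living cells verified to lack the gene, and a weak editor cannot make those any less real. So yes, report the gene as dispensable under those conditions, with the sequencing and growth as evidence. You needn't rebuild the plasmid.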